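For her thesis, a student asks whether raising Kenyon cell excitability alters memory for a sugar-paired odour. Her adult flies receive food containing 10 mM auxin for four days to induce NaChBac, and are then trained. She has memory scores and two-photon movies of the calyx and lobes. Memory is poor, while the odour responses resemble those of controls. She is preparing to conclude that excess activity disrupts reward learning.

**Do the movies establish that the cells are firing?**

They do not. The calyx and lobes contain the dendrites and axons, where calcium responses can normalise by four days even though NaChBac has nearly eliminated spikes. Local compensation is the likely cause, but that is an inference.

**Which experiment would settle the matter?**

She needs spike counts against injected current at four days, matching her training time. She should patch roughly ten somata per group in vivo, using auxin-fed flies without NaChBac for comparison. With cells near −60 mV, she applies one-second pulses from −40 to +100 pA, spaced by 10 pA. She verifies the small, narrow spikes by eye and logs plateaus exceeding 100 ms separately. Lower counts at matched current, with input resistance unchanged, indicate suppression. Excess firing then cannot explain the memory defect, and she needs another manipulation, tested the same way.

**What can she do with only her microscope?**

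She can focus on the cell bodies, whose responses stay reduced, and average odour-evoked ΔF/F over them all. Thresholding would discard the very cells that have fallen silent.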